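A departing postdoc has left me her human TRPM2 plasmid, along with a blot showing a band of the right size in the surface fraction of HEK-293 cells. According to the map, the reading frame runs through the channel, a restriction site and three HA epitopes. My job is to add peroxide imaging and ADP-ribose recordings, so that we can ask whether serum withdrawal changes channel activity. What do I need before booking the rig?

Her blot tells me that the protein gets delivered, but I need it to open. With three HA copies on its C-terminus, human TRPM2 barely responds to H2O2 and passes far less ADP-ribose current despite sitting in the membrane. I would be studying serum withdrawal on an already disabled channel.

So mutagenesis comes first. I will place a stop codon right after the first epitope and sequence the clone to make sure that the other two go untranslated. That should bring back most of the activity. A flexible linker is tempting, but it is an untested fix.

The rescue has only modest support, so I will run untagged and mock dishes beside the new clone. Each group gets Fura-2 imaging with 10 mM H2O2 and recordings at 0.2 and 0.6 mM ADP-ribose, all with 1 µM free pipette calcium. I will compare peak current per unit capacitance.

I also have to redo her surface blot. If one epitope gives a weak band, I will load more protein.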